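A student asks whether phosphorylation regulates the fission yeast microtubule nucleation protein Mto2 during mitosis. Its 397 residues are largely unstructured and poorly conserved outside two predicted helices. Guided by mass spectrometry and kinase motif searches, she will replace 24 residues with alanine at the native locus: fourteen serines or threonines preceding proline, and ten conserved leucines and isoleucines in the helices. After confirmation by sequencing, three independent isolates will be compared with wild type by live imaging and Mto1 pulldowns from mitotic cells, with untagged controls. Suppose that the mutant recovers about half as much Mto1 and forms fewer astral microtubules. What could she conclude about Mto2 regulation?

Let's sort the substitutions by what they do. Fourteen remove serines or threonines before proline, which are plausible Cdk1 sites. They also remove hydroxyl groups, but disordered, poorly conserved sequence usually tolerates that, so the number of changes alone needn't worry us much.

The other ten are different. Leucine and isoleucine cannot be phosphorylated, and when conserved in helices they usually form a packing or binding surface. Alanine may preserve the helix, but it strips away much of that hydrophobic surface. We are doing this ten times in the only conserved, apparently structured parts of Mto2. Even if some were picked as kinase docking motifs, we could be damaging self-association, Mto1 binding or stability. How much damage would we need? One or two interface substitutions can easily halve recovery, so ten are more than enough.

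Now let's follow the handling. Extraction dilutes the complex and washing removes weakly bound partners, so a damaged interface would show up as less Mto1, with unstable Mto2 lowering recovery further. Any tag is shared with wild type, and the untagged control only measures background sticking. Three isolates will faithfully reproduce the same structural defect. Fewer astral microtubules isn't independent evidence for phosphoregulation either, because a damaged nucleation complex could give that too.

So she could conclude that the 24 substitutions together impair Mto1 association and astral microtubule formation, but nothing about whether phosphorylation regulates either. Damage to the helices is the likeliest explanation. We should make the fourteen-site mutant with the helices intact, keep the ten-site helix mutant as a separate comparison, and check protein levels, mitotic mobility shift, and binding in both interphase and mitosis. A phosphosite mutant that works normally in interphase but loses its mitotic shift and behaves differently in mitosis would support regulation.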